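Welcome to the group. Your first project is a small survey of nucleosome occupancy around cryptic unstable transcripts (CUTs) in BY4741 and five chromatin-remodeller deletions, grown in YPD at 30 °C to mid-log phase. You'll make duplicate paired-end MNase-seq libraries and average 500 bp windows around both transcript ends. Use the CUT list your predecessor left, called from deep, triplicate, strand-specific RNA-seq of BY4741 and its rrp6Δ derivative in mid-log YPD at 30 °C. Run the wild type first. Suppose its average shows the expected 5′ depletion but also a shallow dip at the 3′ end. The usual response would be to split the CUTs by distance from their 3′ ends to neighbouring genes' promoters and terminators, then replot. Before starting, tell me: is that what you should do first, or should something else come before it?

The CUT list would need attention first if it came from another strain or growth condition, or if it confused sense with antisense transcription. It matches the strain, medium, temperature and growth phase, and it is deep, replicated and stranded. CUTs do terminate heterogeneously, and loss of Rrp6 can lengthen the recovered RNAs, so their 3′ coordinates are approximate. That would mainly blur a real feature or place an end nearer a neighbour's depleted region, which the proposed split would expose. Precursors of snoRNAs also accumulate without Rrp6 and could enter the list, but those loci are few compared with the hundreds of CUTs typically called. The expected 5′ depletion argues against a gross coordinate or strand error.

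During digestion, MNase preferentially attacks AT-rich DNA, and nucleosomes lost that way would appear as a shallow dip. This remains possible, but promoters and terminators are themselves AT-rich, so a naked DNA control or digestion series would be easier to interpret once the responsible loci are known. Paired ends locate the surviving fragments well, and the duplicates will show whether the dip is reproducible.

At the averaging step, each window collects whatever lies nearby. CUTs are often only a few hundred bases long, so a short one can bring its own promoter into the 3′ window. That contribution would lie on the transcribed side and move with CUT length, making it recognisable in the same replot. More generally, the yeast genome is so compact that many CUTs end near another gene's promoter or terminator. A subset sitting in those depleted regions could readily produce a shallow average dip, and the split tests this directly without new material.

Nothing needs to come before it, and confidence in that order is high. Split by distance to neighbouring promoters and terminators and replot, ordering the CUTs by length within each group. A dip that tracks the neighbours and fades among isolated CUTs would indicate that it belongs to the surrounding genes.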